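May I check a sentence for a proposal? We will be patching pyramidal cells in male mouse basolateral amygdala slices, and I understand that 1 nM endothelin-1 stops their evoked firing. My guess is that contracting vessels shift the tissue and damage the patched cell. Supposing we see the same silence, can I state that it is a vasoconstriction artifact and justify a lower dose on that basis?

No, that states more than is established. Evoked spikes do disappear at 1 nM, whereas 200 pM only thins them out. The evidence for nanomolar constriction and instability is softer, and constriction is unproven as the cause of either the instability or the silence. Real neuronal inhibition remains possible.

Justify 200 pM by saying that it leaves firing to measure, and describe your mechanism as a hypothesis. Begin there, and attribute silence at 1 nM to inhibition only after demonstrating unmoving tissue, a healthy cell, and spikes recoverable with added current or washout.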